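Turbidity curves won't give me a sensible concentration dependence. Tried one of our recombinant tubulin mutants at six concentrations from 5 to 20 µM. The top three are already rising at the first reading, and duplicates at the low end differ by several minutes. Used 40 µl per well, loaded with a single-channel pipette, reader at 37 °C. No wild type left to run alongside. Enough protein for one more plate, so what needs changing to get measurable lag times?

The main thing to change is how the reactions start. Most likely the wells are warming and nucleating while you load, so the fast ones take off unseen and each has a different time zero. Small volumes and stray aggregates probably add to the scatter.

1. Rehearse with buffer, aiming for under 30 seconds from transfer to first reading. Commercial brain tubulin makes a better rehearsal and a control, if you can get some.
2. Thaw the mutant, keep it on ice, and spin at about 100,000 g for 10 minutes at 4 °C to remove aggregates that act as seeds. Remeasure the concentration.
3. Drop the top two concentrations and space five from the lowest that clearly polymerised to the lowest that was already rising. If protein is short, run four in triplicate.
4. Prepare the mixes in PCR strips on ice, with 1 mM fresh GTP and identical buffer and glycerol throughout. Balance any storage buffer carried in with the protein.
5. Prewarm a half-area plate to 37 °C and use 50 to 60 µl per well if you can. In a standard 96-well plate, 40 µl barely covers the bottom. Use inner wells and include a buffer blank.
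6. Borrow a multichannel and transfer one complete concentration series at a time, noting each delay before reading. Reverse pipette to avoid bubbles.
7. Read only those wells at 340 or 350 nm every 10 seconds for an hour, with the protocol ready before you load.

Without a multichannel, load a chilled plate on ice and wipe its underside before reading, accepting that warming adds to the lag and condensation can spoil early points. Alternatively, start and read the fast wells individually.

Take the time to 10% of the total rise as your lag measure, and plot it against concentration on log axes. Finally, chill the plate for 20 minutes and reread it. Ordinary microtubules disassemble, so persistent turbidity suggests aggregates or a cold-stable mutant polymer, which negative-stain EM can distinguish.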